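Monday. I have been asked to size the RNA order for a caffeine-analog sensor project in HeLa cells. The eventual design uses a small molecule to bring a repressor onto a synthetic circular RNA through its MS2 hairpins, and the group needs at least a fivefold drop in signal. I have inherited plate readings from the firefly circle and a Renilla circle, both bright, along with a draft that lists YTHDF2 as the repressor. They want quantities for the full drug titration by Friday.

The titration is only worth ordering if the repressor can deliver fivefold, which means leaving 0.2 of the output or less. YTHDF2 sounds right because it is known for circle decay, but I should expect it to leave around 0.6. That is under twofold. The estimate belongs to circles backspliced in cells, so it is only a guide for ours, but I would not build on it.

My instinct is to skip deadenylation and decapping proteins, since our RNA has no ends. That instinct is wrong. Tethered CNOT7 and DCP1A can each give tenfold or better on synthetic circles. CNOT7 represses even without its catalytic activity, while DCP2, which actually removes caps, seems not to repress plasmid reporters. Perhaps the good ones recruit other machinery, though that is unproven. I will go by measured repression.

I will therefore order a pilot with direct coat protein (MCP) fusions of CNOT7 and DCP1A, plus Flag-MCP as the neutral reference. My fallbacks are TOB2, CNOT2, CNOT4 and ZC3HAV1, which have plasmid support.

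I need the effectors as capped, tailed mRNAs and the circles treated with RNase R. I will run a gel too, because digestion only enriches circles. A plasmid shortcut could confuse things through effects on splicing or the precursor.

I will seed 20,000 cells per well in a 96-well plate. The next day, each well gets 75 ng of effector, 12.5 ng of hairpin firefly circle and 12.5 ng of hairpin-free Renilla circle. At 48 hours, I will divide each firefly/Renilla ratio by the Flag-MCP ratio, hoping for 0.1 or less. Raw Renilla must stay level, and a firefly circle without hairpins must escape repression.

I will claim decay only if junction-spanning RT-qPCR supports it. Steady RNA would point to translational repression, unless endosomal RNA is masking loss. CNOT7 D40A can tell me about catalysis, but it cannot be my blank.

The evidence is narrow, and drug-driven recruitment needs its own test. Once I have that result, the onset and the lowest effective dose, I can size the order.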